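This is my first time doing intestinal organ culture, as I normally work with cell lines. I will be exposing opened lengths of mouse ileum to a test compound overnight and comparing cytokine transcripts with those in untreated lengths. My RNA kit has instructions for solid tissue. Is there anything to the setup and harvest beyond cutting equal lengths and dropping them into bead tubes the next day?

Yes, you need two RNA samples from each well. Villi fall off overnight, and sometimes only they show the response, so the bead tube alone could wrongly suggest that your compound does nothing. Rinse the tissue and well with cold PBS, add the rinses to the medium, and pellet the villi. Five minutes at 500 × g and 4 °C is a reasonable first try. Extract pellet and tissue independently. At setup, pair lengths from the same mouse by whether they have a Peyer's patch, because villi from those that do can react harder.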